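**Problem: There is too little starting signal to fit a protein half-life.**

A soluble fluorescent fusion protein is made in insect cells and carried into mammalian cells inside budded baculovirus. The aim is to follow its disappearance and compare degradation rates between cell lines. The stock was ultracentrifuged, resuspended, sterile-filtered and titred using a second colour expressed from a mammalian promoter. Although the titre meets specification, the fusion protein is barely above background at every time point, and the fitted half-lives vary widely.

**Likely cause:** Suspect the filtration after resuspension before blaming rapid degradation. This step can sharply reduce the protein a stock delivers, possibly by disrupting the envelope that holds it in. Genomes still reach cells, so titration misses the damage. Extra time points cannot rescue a curve that starts at background.

**Remedy:** Make a batch in which filtration comes before concentration.

1. Remove cells and debris at 4,000 × g for 10 minutes, and put the unconcentrated supernatant through a 0.45 µm PVDF membrane.
2. Using sterile tubes and aseptic technique, centrifuge at 80,000 × g for 90 minutes.
3. Ease each pellet into ice-cold sterile PBS at pH 7.4, allowing 1 mL per 35 mL of supernatant. Dispense it without refiltering.
4. Check sterility by culturing a sample, and replace any contaminated batch. Refrigerate for up to two weeks, or freeze at −80 °C with 5% glycerol and recheck delivery on thawing.
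5. Spin a dilution series onto HEK293T cells at 600 × g for 30 minutes. Measure cargo by flow cytometry at 4–8 hours and the reporter at 24 hours. The titre in transducing units per mL is 0.1 × N/V, where N is the cell count and V is the stock volume in mL that turns 10% of cells reporter-positive.
6. Once cargo is well above background, repeat the time course. Wash off the inoculum and fit the background-subtracted decline after the peak, allowing for dilution by cell division. For exponential decay with rate k, the half-life is ln(2)/k.

**If final filtration is compulsory:** No general correction factor or safe pore size is known. Divide one concentrate, filter half, and compare cellular cargo at matched, non-saturating transducing doses to see whether enough remains for a fit.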